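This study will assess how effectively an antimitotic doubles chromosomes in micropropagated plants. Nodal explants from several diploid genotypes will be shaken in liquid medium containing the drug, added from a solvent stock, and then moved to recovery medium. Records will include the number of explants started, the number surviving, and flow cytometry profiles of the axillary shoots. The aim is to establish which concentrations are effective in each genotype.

The primary outcome will be tetraploid yield in excess of a solvent-only control whose ploidy has been measured. Raw yield can overstate the drug's effect, because shaking in liquid with solvent can give tetraploids and mixoploids even from diploid axillary buds. This background is poorly characterized and may differ among plants, so no fixed correction will be used. It could account for all of a yield of a few percent, although it would matter little to a high one.

1. Untreated stock shoots will be tested for existing mixoploidy.
2. Every genotype will have a concurrent drug-free control with the same solvent concentration, shaking, duration and subculturing as its treatments.
3. Controls will be as large as treatment groups, with enough explants to leave about 60 shoots for screening. Zero polyploids among n shoots gives a 95% upper limit of roughly 3/n, so about 60 are needed to exclude a 5% background.
4. One shoot per surviving explant will be analyzed, using identical cytometry for controls and treatments. Tetraploids, mixoploids and octoploids will be counted separately.
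5. Tetraploid yield will be calculated per starting explant and per survivor. The drug's effect will be treated yield minus control yield, with a 95% confidence interval and Fisher's exact test for small counts.
6. Mortality will be compared in the same way, since shaken explants can suffer heavy, erratic losses without any drug.
7. Several concentrations will be examined. Rising yield will support a drug effect, while a plateau well above the control may reflect saturation.

The preferred treatment will be the one that most exceeds its own control. If a control is lost and the corresponding yield is low, the report will state that polyploids were recovered after treatment, with no claim that the drug either worked or failed.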